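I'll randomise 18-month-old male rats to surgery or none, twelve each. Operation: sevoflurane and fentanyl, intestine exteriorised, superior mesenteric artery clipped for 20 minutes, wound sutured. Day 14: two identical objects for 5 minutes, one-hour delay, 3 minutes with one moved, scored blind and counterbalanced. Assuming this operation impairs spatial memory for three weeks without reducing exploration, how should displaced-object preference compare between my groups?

Day 14 falls within the three weeks of impairment you are assuming, and noticing that an object has moved depends on spatial memory, so the test suits the question. Postoperative pain or sluggishness could distort the score if operated rats sampled the objects less, but you have stipulated that exploration is preserved, and the anaesthetic drugs will have cleared long before.

The other possible difficulty is a floor effect, because ageing weakens object location memory. To hide your deficit, it would have to leave the controls near chance as well. Five minutes of sampling and a one-hour delay are a reasonably modest demand at 18 months, so I would expect controls to retain a measurable preference, which you can confirm by comparing their scores with 50%.

Your operated rats should therefore show a lower displaced-object preference than the controls, with similar total exploration. As a rough estimate, controls might spend 60–70% of their object exploration time on the moved object, while operated rats should be closer to 50%, or a discrimination index near zero if the impairment is severe. That pattern would reflect a spatial memory deficit from the procedure as a whole.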